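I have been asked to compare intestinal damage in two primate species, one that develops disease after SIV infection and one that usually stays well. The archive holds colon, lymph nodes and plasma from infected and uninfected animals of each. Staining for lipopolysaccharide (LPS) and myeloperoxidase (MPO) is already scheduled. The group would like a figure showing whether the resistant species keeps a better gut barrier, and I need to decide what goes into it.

My first need is a definition of normal for each species. Simply plotting their staining side by side would treat everything in the lamina propria as leakage, when uptake, retention and resident cells contribute too. Healthy African green monkeys show the danger. Their colons hold more LPS and MPO-positive cells than those of healthy rhesus, overlapping some chronically infected rhesus, although the lining is intact and peripheral nodes have hardly any LPS. Evidence for that pattern is narrow, and I cannot assume it in other natural hosts.

So I will begin with uninfected baselines for every species and tissue. I will mix the groups within staining runs and include chronically infected rhesus as a positive control.

For LPS-core and MPO, each animal gets the mean of 100 × positive area / tissue area across about 9–12 fields at 200×. My first panel will show change from the matching baseline, with individual points so I can see whether it exceeds ordinary variation.

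Then I need a direct look at the barrier. I will stain claudin-3, trace three or four stitched epithelial stretches at 100×, and calculate 100 × damaged length / total length.

I also want a second microbial marker, so I will add polyclonal anti-E. coli. Both microbial stains will go on axillary nodes as well, to show whether material has traveled beyond the gut.

Finally, I will check the histology against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, paired within animals wherever possible.

If colonic staining is high but steady, with continuous epithelium and clean nodes, I will describe local containment. If it climbs above baseline with breaks and positive nodes, I will describe barrier failure. The figure will compare the species on those patterns.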